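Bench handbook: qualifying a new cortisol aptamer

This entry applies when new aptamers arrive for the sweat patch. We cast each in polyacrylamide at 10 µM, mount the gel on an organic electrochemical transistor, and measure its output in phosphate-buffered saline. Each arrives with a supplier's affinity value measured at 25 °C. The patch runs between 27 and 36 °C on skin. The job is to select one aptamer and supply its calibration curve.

An aptamer's transistor signal can vanish or reverse with temperature while it still binds. Temperature apparently changes the unbound shape, and therefore whether binding compacts the DNA, extends it or barely alters it. Screening at one temperature can thus reject a good aptamer or invert its calibration.

1. Cast at least three gels per candidate, plus nonspecific DNA controls, matching loading and buffer so that differences reflect the aptamer. Do not abandon dilute gels over Donnan potential estimates. Neutral cortisol can signal in physiological salt, evidently through capacitance, C ≈ εA/t, with permittivity ε, area A and layer thickness t.
2. Hold the gels at 18, 21, 25, 27, 30, 35 and 37 °C in turn. This step matters most, because one temperature cannot predict another.
3. At each, repeat blanks until they stabilize, so drift is not mistaken for response. Add ascending cortisol concentrations, incubating for 15 minutes each.
4. Switch the gate on and off and record the amplitude ΔV. Calculate R = ΔV − ΔV₀ from that temperature's blank. Keep the sign, since absolute values hide reversals.
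5. Where R clearly exceeds the controls, fit R = Rmax·c/(KD + c), with c the free cortisol concentration. Call KD apparent, because immobilization can weaken aptamers unequally.
6. Assign polarity at each temperature, adding temperatures around any null or reversal. Choose a candidate that stays strong with one sign from 27 to 36 °C. Otherwise, thermostat away from the null.
7. Confirm that transfer curve shifts agree with the amplitudes, and that the capacitance change in non-faradaic impedance reverses when the signal does.
8. At a null, run calorimetry to separate silent binding from lost binding. A ΔCp = dΔH/dT near zero suggests little refolding. Circular dichroism with and without cortisol gives another check.

This rests on two aptamers on one platform, with thickness inferred. Measure each newcomer, as some may never reverse.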